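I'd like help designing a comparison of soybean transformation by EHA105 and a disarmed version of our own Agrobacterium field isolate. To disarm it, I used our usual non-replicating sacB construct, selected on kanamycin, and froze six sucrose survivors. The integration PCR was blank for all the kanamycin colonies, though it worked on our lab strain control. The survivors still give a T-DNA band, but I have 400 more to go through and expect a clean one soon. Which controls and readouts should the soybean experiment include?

Hold off on the soybeans, because you probably have no disarmed strain among those 400. Your PCR indicates that the donor never integrated, and sucrose cannot select a second crossover without a first. The kanamycin colonies may simply be naturally resistant. Any comparison now would use bacteria that still deliver tumor genes, which distort tissue growth and regeneration.

Remake the strain with a donor that replicates, so that recombination has many generations in which to happen.

1. Spread the untouched isolate on kanamycin and spectinomycin to learn which markers are usable.
2. Take a pVS1 vector with no T-DNA borders, and add sacB, eforRed, and a backbone resistance marker.
3. Insert roughly 1 kb arms from beyond the outermost borders. Between them, place spectinomycin resistance plus sfGFP, with a directly repeated FRT site at each end of the pair.
4. Electroporate, and try 100 µg/mL spectinomycin for three days at 28°C. Resistance at this point shows only that the plasmid arrived.
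5. Culture about eight colonies individually overnight with no antibiotic. Skipping this can leave too few cells free of plasmid.
6. Plate on M9 plus spectinomycin and 10% sucrose. Restreak the green, non-red colonies on that medium and wait for the color to mature, since red reveals lingering backbone.
7. Establish replacement by amplifying from outside both arms.
8. Bring in an unstable Flp plasmid, and look for lost fluorescence and a smaller product. Grow without selection and replica-plate to show that this plasmid has gone too. A single FRT scar stays behind.
9. Sequence the genome, checking that the Ti plasmid is otherwise intact.

Experience with this route is slim, so schedule plants only after PCR confirms a clone. Then show that it makes no galls while its parent does. Finally, put the same reporter binary vector into it and EHA105, randomize explants across independent batches, and include uninoculated controls. Score transient expression and stable transformants separately.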